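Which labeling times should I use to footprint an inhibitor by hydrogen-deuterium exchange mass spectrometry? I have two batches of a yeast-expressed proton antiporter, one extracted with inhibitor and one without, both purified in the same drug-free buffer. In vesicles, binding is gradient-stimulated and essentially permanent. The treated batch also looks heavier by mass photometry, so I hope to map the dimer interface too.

Before choosing times, split the untreated, purified batch. Give half excess inhibitor (try 100 µM, two hours, on ice) and half vehicle, then label from seconds to hours. Your existing batches might both be empty: permanence in vesicles need not carry through purification, although fresh drug may bind without a gradient.

The extra mass could be a host complex, so search your peptides against yeast. Mass alone here confirms neither dimers nor occupancy.

Support is structural, and other groups' experience is mixed, so confirm binding independently, for example with a radioligand assay.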